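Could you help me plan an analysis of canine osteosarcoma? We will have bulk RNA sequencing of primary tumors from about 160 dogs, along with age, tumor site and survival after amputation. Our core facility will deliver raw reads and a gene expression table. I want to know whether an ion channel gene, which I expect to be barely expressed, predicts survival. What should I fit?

The usual choice is one Cox model on the core's table, but that hides any dependence on processing. For weakly expressed LHFPL5 in human TCGA tumors, standard pipelines rank patients so differently that a null result can become narrowly significant. Whether this extends to other genes is unsettled, so check yours.

Declare the core's table primary before opening the outcomes. Requantify the reads with a separate pipeline, and keep dogs with both values and complete records. Calculate the Spearman correlation and the fraction switching sides of the median. Log each source once, standardize it within those dogs, and fit identical Cox models. Report both hazard ratios per standard deviation, their 95% intervals and the agreement figures, naming the pipelines.

Why would they disagree? With few reads, annotation and read assignment might rival biological variation. Alternatively, one pipeline might count unspliced or neighboring reads at that locus. Neither explanation is confirmed, and the plan is the same under both.

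If conclusions match, call the result robust to the processing tested. If only one is significant, keep the primary estimate and call it sensitive to the expression source.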